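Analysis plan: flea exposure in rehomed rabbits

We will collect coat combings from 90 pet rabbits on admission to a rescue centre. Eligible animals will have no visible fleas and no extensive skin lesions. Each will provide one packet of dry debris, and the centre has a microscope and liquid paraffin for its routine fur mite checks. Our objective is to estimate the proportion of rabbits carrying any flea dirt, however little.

Each sample will undergo two tests, because slides alone are likely to undercount traces. In dogs, microscopy can overlook nearly half of detectable positives, mostly those with very few particles, which show more readily as stains on wet paper.

After removing hair and bloody crusts, we will divide the dry debris equally, even if it looks clean. One portion will be scattered on white blotting paper and given three drops of water. After ten minutes of drying, we will tap off the debris and look for reddish halos. The other will be mounted in paraffin and scanned completely at ×40 total magnification for dark red commas or rounded particles.

The primary estimate will be (paper-only positives + slide-only positives + positives on both) / rabbits tested. A single halo or characteristic particle will qualify. Paper-only positives will prompt a check for bleeding skin.

Support for this approach is limited and may not carry over to rabbits, so we will also report the three counts separately. Without a reference standard, they will describe relative yield rather than sensitivity.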